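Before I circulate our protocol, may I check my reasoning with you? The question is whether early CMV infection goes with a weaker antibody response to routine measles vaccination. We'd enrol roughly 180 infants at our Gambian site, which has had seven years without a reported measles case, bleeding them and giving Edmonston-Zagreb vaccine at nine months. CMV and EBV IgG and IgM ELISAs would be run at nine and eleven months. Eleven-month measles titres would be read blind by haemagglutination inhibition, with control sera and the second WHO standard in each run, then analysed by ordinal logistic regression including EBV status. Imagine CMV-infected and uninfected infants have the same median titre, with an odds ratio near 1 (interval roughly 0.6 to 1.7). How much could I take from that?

CMV serology was developed largely in people whose IgG is their own, whereas infants may carry maternal antibody. Mislabelling uninfected infants would pull the odds ratio towards one. By nine months, however, roughly six to nine half-lives have passed, and the second sample should expose any fading residue. Too few should be misclassified to hide a substantial effect. Infants converting between visits are best examined separately, since their infection may have followed vaccination.

Haemagglutination inhibition is less sensitive than neutralisation and could conceal a difference if most titres sat at its floor. Two months after vaccination, most should be measurable, and ordinal regression accommodates the negatives. Maternal measles antibody will be largely gone, and seven years without a reported case makes natural boosting unlikely, so the titres should reflect the vaccine.

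The result would therefore support the conclusion that early CMV infection is not associated with a large reduction in measles antibody at eleven months, allowing for EBV. The interval corresponds to roughly 0.3 standard deviations of log titre either way, or about half a doubling dilution if that deviation is one and a half to two dilutions. Smaller effects, durability and cellular immunity would remain open, but the reasoning is sound.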